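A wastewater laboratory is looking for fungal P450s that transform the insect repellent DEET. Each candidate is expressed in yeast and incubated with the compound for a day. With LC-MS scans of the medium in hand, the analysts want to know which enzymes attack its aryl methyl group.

Hydroxylation adds oxygen, giving the alcohol (+15.995 Da). Losing two hydrogens gives the aldehyde (+13.979), and another oxygen gives the acid (+29.974). Reductases can reverse the second step, but the third is effectively irreversible. Given time, the alcohol can therefore vanish despite turnover.

It follows that you should search all three shifts against empty-vector controls. Acid is expected for pinoxaden with CYP81s, but for DEET it is only a candidate.

Detection also depends on assay conditions, possibly including uptake. Cells and microsomes can each miss activity, so test both before declaring inactivity, even if easier substrates work.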